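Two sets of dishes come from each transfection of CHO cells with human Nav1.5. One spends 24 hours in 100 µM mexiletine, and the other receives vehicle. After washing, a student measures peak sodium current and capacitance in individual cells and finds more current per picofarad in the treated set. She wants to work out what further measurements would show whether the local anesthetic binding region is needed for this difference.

Make Y1767A the first mutant. The reason follows from what produces the measured current.

Peak current density is J = N × A × P × i × (1 − B), where N is surface channels per unit capacitance, A is availability, P is peak open probability of available channels, i is single-channel current, and B is the blocked fraction.

Acute block acts through B, and depends mainly on F1760. A chaperone-like effect acts through N, and may involve a different channel conformation, so it need not use the same residue. In a closed or inactivated conformation, Y1767 can face the fenestration between domains I and IV. Docking suggests that neutral mexiletine hydrogen-bonds there and is too small to reach F1760 as well. Enhancement persists with F1760A and is lost with Y1767A, so F1760A alone would invite a false negative conclusion about the region.

The remaining steps isolate N.

1. Split wild-type and Y1767A transfections between drug and vehicle for 24 hours, so that baseline expression cancels within each construct. Include F1760A if affordable. In serum, free drug equals total drug times the unbound fraction.
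2. Wash thoroughly, bringing B toward zero.
3. Hold near −140 mV and confirm that A is near one for every construct. Use about 15 mM external sodium to limit voltage error.
4. Calculate R = mean J after drug / mean J after vehicle. If treatment leaves P and i unchanged, R estimates the fold change in N. Expect R above one for wild type and F1760A, and near one for Y1767A. Without a wild-type response, the comparison is uninformative.
5. Since the claim is that R differs between constructs, test the construct-by-treatment interaction on log current magnitude per capacitance, with cells nested within transfections. Size the experiment from pilot variance.
6. Check N independently with membrane staining, and test trafficking with brefeldin A.

The inference remains provisional. Concentration coverage is narrow, the docking was aimed at Y1767, and the mutation could disturb folding or gating. A lost response supports a binding requirement without proving one.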